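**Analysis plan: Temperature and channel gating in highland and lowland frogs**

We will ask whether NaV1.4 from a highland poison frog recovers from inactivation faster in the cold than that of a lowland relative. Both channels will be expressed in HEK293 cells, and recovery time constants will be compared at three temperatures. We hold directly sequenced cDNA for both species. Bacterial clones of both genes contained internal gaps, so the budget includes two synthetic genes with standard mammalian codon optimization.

Gapped clones arise when a gene rearranges in E. coli, and cells carrying the damaged plasmids probably outgrow the rest. Standard optimization may not stop this, leaving us without valid channels to compare. We will therefore have both genes synthesized with the synonymous codons most unlike their native ones, minimizing matching bases divided by coding length while preserving each protein. Supplier optimization will be declined. Because this remedy has only narrow support, recordings will enter the temperature analysis only if their plasmid preparation was fully sequenced and found intact after regrowth.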